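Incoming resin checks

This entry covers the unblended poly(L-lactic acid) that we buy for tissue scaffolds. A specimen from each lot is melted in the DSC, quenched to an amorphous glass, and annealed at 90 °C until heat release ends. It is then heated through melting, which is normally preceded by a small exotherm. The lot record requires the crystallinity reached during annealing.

1. Confirm the composition on the label, because it determines whether the standard temperature rule applies. Blends with roughly 10–17% polyethylene glycol can form α below 100 °C and then gain some α′ during heating, which makes both temperature and exotherm misleading. This resin is unblended, so that concern does not apply.
2. Assign the annealed crystals to α′ as usual, since neat PLA grows that form below 100 °C. The later exotherm is consistent with their conversion to α.
3. Integrate the heat released at 90 °C against the final level baseline and divide by specimen mass. The specimen started amorphous, so this heat accounts for all its crystals. No additive correction is needed.
4. Divide by Δhα′(T) = 20.9 + 0.74T − 0.0011T² J/g, with T in °C, which gives 78.6 J/g here. Use the annealing temperature because that is where the heat was measured.
5. Enter the result as a percentage together with the equation. Other calibrations yield higher values, so lots are comparable only on the same scale.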